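Anti-Ly6G is meant to remove neutrophils from a mouse, revealing what they do. In allergically inflamed lungs, though, many eosinophils carry Ly6G too. They can disappear as well, probably by direct depletion, and their work gets credited to neutrophils.

I also read about confirming that an inoculated Staphylococcus strain has colonised mice. Routine typing reads just seven genes, which resident strains can share, so failure can pass for success. The biology differs, but each identifier takes in a population that nobody allowed for.

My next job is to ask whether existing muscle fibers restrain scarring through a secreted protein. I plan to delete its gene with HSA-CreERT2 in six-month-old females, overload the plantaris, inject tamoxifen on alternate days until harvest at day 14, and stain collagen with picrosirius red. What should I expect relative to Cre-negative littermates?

I'm also letting one identifier choose the cells in an altered tissue. The HSA promoter is my Ly6G, and differentiating satellite cell progeny are my eosinophils or resident bacteria. Overload generates them, they switch on the promoter, and tamoxifen appears to delete the gene in them, probably before fusion. Impaired fusion can itself increase fibrosis. So I might see extra collagen even if the fibers' protein is irrelevant. Labs disagree about this stray deletion, so I must look for it.

I can rely on fiber specificity only while satellite cells are quiescent. Fortunately, unlike resident bacteria, my unwanted cells arrive on cue, and I can act first. I'll give five daily doses, finish fourteen days before surgery, and drop the later injections. On days 3–7, I'll test sorted myogenic cells, including differentiating ones, for recombination. I'll also measure expression restored by fusion using in situ hybridization, and call unchanged collagen inconclusive if much has returned.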